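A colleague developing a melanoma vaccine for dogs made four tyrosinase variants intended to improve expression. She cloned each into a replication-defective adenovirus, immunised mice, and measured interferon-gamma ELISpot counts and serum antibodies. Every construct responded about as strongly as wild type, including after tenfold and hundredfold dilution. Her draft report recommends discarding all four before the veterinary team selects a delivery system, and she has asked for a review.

The report should wait for a comparison in a less potent format. Adenovirus may supply so much antigen that a mediocre design performs as well as a good one. The dilutions do not rule this out, because a smaller dose reaches fewer cells, yet each of those cells may still produce plenty. That explanation is a hypothesis with narrow support, but she can check for a hidden advantage as follows.

1. She should prepare wild type and all four variants as mRNA in lipid nanoparticles, starting at 1.5 µg intramuscularly for both prime and boost. If only antibodies mattered, 5 µg of protein in squalene emulsion would be an alternative.
2. She should pilot wild type and adjust the dose until responses are above background but clearly below those from adenovirus. A second format that is just as strong could conceal the same differences.
3. She should budget about ten mice per group, then refine this with n ≈ 16(s/log10 F)². Here s is the standard deviation of log10 responses and F is the fold gain worth detecting. An s of 0.3 and a twofold gain call for about 16 mice, with more to allow for four comparisons.
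4. She should assay responses against wild-type tyrosinase and report each variant-to-wild-type ratio with its confidence interval, keeping the platforms separate.
5. If any change should act in antigen-presenting cells, she should also transduce monocyte-derived dendritic cells from the intended species, paired within about six dogs. She should measure antigen and viability at 48 hours, adding autologous T cell expansion if feasible.
6. She should retain variants that win reproducibly, are no worse in the chosen delivery system, and still bind conformation-specific antibodies. She can discard those for which the sensitive tests also exclude a useful gain.

Any winner will still need direct testing for tumour protection and for benefit in the final vaccine.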